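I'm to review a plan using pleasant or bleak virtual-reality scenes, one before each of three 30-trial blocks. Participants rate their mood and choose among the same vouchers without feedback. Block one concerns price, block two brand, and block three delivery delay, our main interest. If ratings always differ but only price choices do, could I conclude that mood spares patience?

Our key measurement comes only after much exposure, when responses have often subsided. Blocking acidification in infected cells can slash virus yield when started midway, yet leave it normal when continuous, possibly through compensation. Likewise, delay choices might look immune merely because they follow the third scene, and I'd mistake order for selectivity.

Repeated film inductions can keep changing ratings while losing their effect on choices. Even an equal spread across three blocks may cost a third to a half, and we'd be using only the weakest block. I can only suspect this of virtual reality, so I'll request a pilot comparing delay trials placed first and last. Meanwhile, the plan should put them directly after the first scene.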